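You might look at a neuron's response to flickering bars and decide that its inputs all have the same spatial shape. You could be wrong, because each bar activates many inputs, and their sum conceals differences which, in models, can make the neuron prefer one direction of motion.

Now take a catalogue of yeast RNAs classed as unstable. Averaging how DNA is packaged at their ends reveals a dip, but it comes mainly from a minority of entries, possibly misclassified stable RNAs. In both examples, what holds for the aggregate need not hold for its members.

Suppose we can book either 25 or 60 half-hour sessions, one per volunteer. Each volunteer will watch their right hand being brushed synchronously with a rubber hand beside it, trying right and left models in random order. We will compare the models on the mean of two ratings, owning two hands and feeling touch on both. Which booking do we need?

Before calculating, ask what is inside that mean. Our ratings are the neuron's inputs, or the catalogue's entries, and they disagree. A wrong-sided hand reduces ownership, but doubled touch appears largely to survive, though the evidence for that is modest. Whereas the doubtful RNAs add a feature, our touch item washes one out. With 25 people we would have only about a 40% chance of detecting the effect, and might announce that side is unimportant.

So fix the outcome before buying more sessions. Test laterality on ownership alone, with a paired t-test and a side-neutral item included, and analyse touch separately. A standardised paired effect around 0.6 gives roughly 80% power with 25 volunteers. Take the smaller booking, provided that pilot ownership ratings support an effect of that size.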